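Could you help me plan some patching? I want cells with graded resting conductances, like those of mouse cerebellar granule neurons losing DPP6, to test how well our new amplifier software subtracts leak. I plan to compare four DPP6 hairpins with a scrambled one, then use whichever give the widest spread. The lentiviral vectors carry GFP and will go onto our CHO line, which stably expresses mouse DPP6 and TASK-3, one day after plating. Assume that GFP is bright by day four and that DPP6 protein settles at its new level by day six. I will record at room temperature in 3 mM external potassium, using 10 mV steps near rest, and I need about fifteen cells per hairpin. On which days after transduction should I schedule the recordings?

When could I start? GFP on day four tells me that a cell was transduced, but DPP6 does not settle until day six. Recording earlier would confound hairpin strength with time, so day seven is a sensible start.

Would losing DPP6 change resting conductance in CHO cells at all? If its only possible partner were Kv4, I would doubt it, since CHO cells lack appreciable A-type current. However, this line also expresses TASK-3, which conducts at rest and whose current DPP6 can enhance. The relevant components are therefore present, and hairpins against mouse DPP6 match the expressed species. I expect knockdown to lower conductance, though I cannot predict by how much.

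Could the recording conditions hide the difference? TASK-3 is active at room temperature, and 3 mM potassium allows measurable current. Its rectification should be modest over 10 mV steps, and slope conductance remains measurable even near the reversal potential.

Could the effect fade while I collect cells? Integrated hairpins persist through division, so appreciable loss over a few days is unlikely. The cells will keep dividing, however, and will need routine splitting to provide isolated cells for patching.

How many days do I need? Four hairpins plus the scrambled control make five groups, and 5 × 15 = 75 cells. Assuming about fifteen successful recordings daily, that takes 75 ÷ 15 = 5 days.

I would therefore record on days seven through eleven, replating sparsely onto coverslips the day before each session. I would patch three GFP-positive cells from every group each day, in rotating order, so that culture age cannot masquerade as a hairpin effect. I am confident about this window, but only moderately confident that these four hairpins will give well-separated conductances, which is what your comparison will determine.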